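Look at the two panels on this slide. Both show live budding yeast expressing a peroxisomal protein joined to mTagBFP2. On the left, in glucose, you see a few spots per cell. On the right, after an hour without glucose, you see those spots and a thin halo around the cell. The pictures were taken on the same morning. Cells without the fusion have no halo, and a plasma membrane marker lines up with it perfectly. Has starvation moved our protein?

Repeat the experiment with GFP, on several different days, before you say yes. The reason is that many mTagBFP2 fusions produce a false plasma membrane signal in this yeast, and they produce it inconsistently. If it happens to turn up in your starved sample, it looks just like a response.

You may object that we ran controls. But cells without the fusion test only for autofluorescence, and a misplaced fusion will line up with a membrane marker beautifully. Switching ends takes the suspect fluorophore along with you. Even normal growth cannot tell you that the protein is where it belongs.

So first, change the fluorophore and nothing else. Keep your promoter, linker, terminus and copy number. Second, image the two strains alongside each other, fed and starved, on at least three days, and plot the fraction of cells with halos for each day. You can add an unrelated mTagBFP2 fusion, though its failure to make halos won't clear yours.

Third, make the call. If halos reliably follow starvation with GFP as well, you may claim movement. If only the blue fusion makes them, report a likely artifact. Until you know, describe the halo as suspect and leave trafficking out of it. Our knowledge here is qualitative and comes from growing cells at 30 °C, so this particular halo might be real. GFP has faults too, which is why we want agreement between tags.

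Fourth, validate the spots, which are often still informative. Use markers for peroxisomes and for other punctate organelles, with roughly 30 cells in each of three replicates. Spots colocalize when they occupy the same z-section and share over half their area.

Finally, divide colocalized spots by all spots in each channel, favoring the channel with fewer when brightness is unequal. Look for over 44% with peroxisomes and under about 5% with the others, taking late Golgi and early endosomes as one compartment.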